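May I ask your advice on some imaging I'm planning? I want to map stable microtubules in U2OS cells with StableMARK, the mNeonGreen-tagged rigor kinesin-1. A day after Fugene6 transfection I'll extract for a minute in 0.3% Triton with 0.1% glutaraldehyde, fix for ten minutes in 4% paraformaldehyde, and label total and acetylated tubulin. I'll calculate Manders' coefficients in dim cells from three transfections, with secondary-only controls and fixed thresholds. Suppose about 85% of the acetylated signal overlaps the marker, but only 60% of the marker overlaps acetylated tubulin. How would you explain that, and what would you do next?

Consider first what a marker molecule experiences. During the day after transfection, it binds a favoured lattice and, being unable to step, remains there for long periods. When Triton opens the cell, free marker is diluted into the buffer while glutaraldehyde begins crosslinking the bound marker and its microtubule. Could it relocate during that minute? To account for 40% of the signal, a large pool would have to settle on new microtubules before being washed away or fixed. With low expression, slow release and fixative present from the start, that is unlikely. The image should largely preserve the living distribution.

The marker might instead be reading acetylation itself, regardless of stability. However, the acetylated lysine faces the microtubule lumen, while kinesin binds the outside. Dependence on acetylation would also predict that nearly all marker overlaps it, which is the opposite of the discrepancy seen.

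From the microtubule's side, a day with bound rigor motor could prolong its life. That matters in bright cells, where decoration spreads across the network, but should be modest in dim cells with a selectively labelled subset. Meanwhile, acetylation accumulates gradually as the enzyme reaches sites in the lumen. A microtubule can therefore be stable and carry marker while its acetylation is still patchy or below threshold.

The likeliest explanation is that StableMARK labels most acetylated microtubules plus stable lattice that is weakly or not yet acetylated. The two coefficients have different denominators and need not match, and 60% of signal does not mean 60% of microtubules. The next step is to trace marker-positive filaments in the total tubulin channel, distinguishing gaps in acetylation from wholly unacetylated microtubules, and to stain for detyrosinated tubulin. Then apply a nocodazole challenge, roughly 10 µM for 30–60 minutes, with untransfected cells alongside. Survival of the marked, poorly acetylated stretches, without an enlarged resistant network in expressing cells, would support that reading.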